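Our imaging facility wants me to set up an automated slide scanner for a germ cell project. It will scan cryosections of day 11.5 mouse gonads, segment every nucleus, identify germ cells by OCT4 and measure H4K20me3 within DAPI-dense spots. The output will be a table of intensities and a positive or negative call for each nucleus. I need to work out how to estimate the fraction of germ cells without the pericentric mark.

Most people would first set a threshold from the somatic nuclei and count the germ cells below it. That would count false losses, because routine preparation makes these germ cells look negative while their neighbours stain well. They actually retain a reduced amount of H4K20me3, and scanning more nuclei will not correct the slides.

So I will start at the bench. After clearing the embedding medium, I will post-fix alternate sections for 30 minutes at 37 °C, which preserves the signal, and the others for 10 minutes at room temperature. Both sets get identical staining and scanner settings. Foci seen only in the first set expose an artefact. I will also check that segmentation catches the smaller, fainter DAPI spots of germ cells.

Since longer fixation cannot recover every target, I will scan spreads too, made by gradually drying freshly dissociated cells on slides covered with fixative containing Triton X-100. These give me mean spot intensities for both cell types.

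If either preparation shows the mark, I will report its presence and relative level, and discard the negative fraction from routine slides.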